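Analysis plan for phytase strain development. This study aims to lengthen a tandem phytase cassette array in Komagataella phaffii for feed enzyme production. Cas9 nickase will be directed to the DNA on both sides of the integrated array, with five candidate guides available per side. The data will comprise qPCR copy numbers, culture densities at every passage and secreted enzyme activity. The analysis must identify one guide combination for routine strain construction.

Pairs will be assembled to differ in strength. Simply advancing the best guide from each side risks subadditive or absent expansion, and would overlook poor solo guides that make powerful partners.

Stage one will rank individual guides in the production strain itself. The endpoint is copy gain divided by generations, where generations equal the sum of log2(final density / initial density) over passages.

Stage two will combine the leading guide with three opposite-flank partners, where available: one at a third to half of its rate, one barely active, and one strong. The last is a comparator, because the rationale comes from a few Saccharomyces pairs and needs checking in this host. Pairs, single guides and no-guide controls will each have at least three cultures induced for about three days.

Interaction will be tested by two-way ANOVA, with each guide's presence as a factor and correction for multiple comparisons. The combination with the greatest absolute rate will advance. Its clones will be checked by long-read sequencing and chosen by phytase activity.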